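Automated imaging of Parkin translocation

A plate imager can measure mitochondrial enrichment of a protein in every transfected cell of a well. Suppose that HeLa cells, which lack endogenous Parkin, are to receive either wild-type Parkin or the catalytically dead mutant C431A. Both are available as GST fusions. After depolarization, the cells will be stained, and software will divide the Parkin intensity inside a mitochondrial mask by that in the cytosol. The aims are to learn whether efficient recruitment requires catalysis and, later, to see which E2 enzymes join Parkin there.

The most important choice is the tag, and for the first aim it should be HA alone or EGFP. Parkin deposits ubiquitin on mitochondria, and PINK1 phosphorylates that ubiquitin to make further docking sites. C431A cannot drive this feedback, so with HA or EGFP it is recruited less well than wild type. Fused to dimeric GST or oligomeric Ash, however, it accumulates anyway, and the imager will faithfully report a signal that makes catalysis look dispensable.

This rescue needs phospho-ubiquitin binding, since the A320R mutation abolishes it. Self-association of the tag is the probable explanation, although loosening of Parkin's closed shape has not been excluded. An untested monomeric tag therefore also needs checking.

1. Reclone wild type and C431A with HA alone, or both with EGFP.
2. Treat with 10 μM valinomycin for 3 hours, alongside DMSO wells for each construct.
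3. Fix and stain, then compare enrichment in cells with similar expression. Weaker recruitment of the mutant shows that efficient recruitment needs catalysis.
4. If another tag is essential, run its mutant and wild type beside the HA pair. Change tags if its mutant is recruited clearly better than HA-C431A. Keep it if both mutants are recruited poorly and both wild types well. Troubleshoot if either wild type fails or HA-C431A matches wild type. This detects masking but does not explain it.

For the second aim, the rescue is useful. It reveals transient binding of UBE2L3, which GFP tagging with active Parkin misses.

5. Coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. Keep the E2's catalytic cysteine and remove any membrane anchor.
6. Treat as above, including binding-defective UBE2L3 F63R as a negative control.
7. Count only mitochondrial signal gained on depolarization, because some fusions form dots beforehand.
8. Take recruited E2s into a separate ubiquitination assay to find which are productive.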